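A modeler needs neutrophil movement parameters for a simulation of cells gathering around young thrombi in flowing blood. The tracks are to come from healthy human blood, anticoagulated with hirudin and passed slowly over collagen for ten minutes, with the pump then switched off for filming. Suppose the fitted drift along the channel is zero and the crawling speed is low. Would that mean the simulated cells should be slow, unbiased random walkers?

Start from what each step in a track contributes. If its speed is v and its angle from upstream is θ, the upstream drift is u = mean(v cos θ). With steady drift, the predicted upstream displacement after time t is ut.

Both v and θ reflect conditions during filming. Healthy neutrophils favor upstream movement while this blood flows at low shear, but stopping flow slows them and removes that preference. Thus v falls, upstream and downstream steps cancel, and u approaches zero. The supposed fit describes stopped blood, and a simulation built on it would miss real upstream migration. More tracks would only sharpen the wrong estimate.

It follows that the parameters must be measured under continuing blood flow. Coat with fibrillar type I collagen (0.2 mg/mL, 90 minutes, 37 °C), use hirudin at 525 ATU/mL, and add dyes directly to the blood. Measure speed, angle and distance to the nearest thrombus, comparing distances with random tracks matched in length and speed. Fit the model to tracks recorded while whole blood flows at 100 s⁻¹.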